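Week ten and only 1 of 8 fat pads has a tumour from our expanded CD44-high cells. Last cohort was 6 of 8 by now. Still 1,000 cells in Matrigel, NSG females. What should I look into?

I'd first suspect that the cells lost tumour-initiating capacity during expansion. CD44-high cultures can drift, depending on both medium and attachment, and at 1,000 cells a modest loss can cost you most of your takes. With eight sites per group, chance could contribute too. I'd check these in order.

1. Compare the two preparations for days since sorting, passage, medium and plasticware. Stain the remaining culture or a matching frozen vial for CD44, CD24 and EpCAM, since CD44 alone can stay bright despite drift. More CD24-positive cells or cobblestone patches would support this. The fix is to inject freshly sorted cells from early-passage stock. If yours are HMLER-type cells grown attached, they can turn epithelial in serum-free mammosphere medium and may hold better in complete medium with 10% serum. This varies between labs, so compare markers after two weeks in each before expanding again.
2. Review injection day. Harsh dissociation, a long wait or settling can reduce the live dose. Aim for over 90% viability, keep cells on ice, mix before each loading, and inject within about an hour. Check the leftovers for viability afterwards.
3. Check the Matrigel lot, type and dilution, since low protein concentration gives a weak plug. Thaw it overnight on ice, use at least 50%, and confirm that a drop of the final mix sets at 37°C.
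4. Ask whether the operator or technique changed, as leakage or a missed pad lowers take. Inject 20 to 50 µL into the fourth pad under direct view and pause before withdrawing.
5. Compare mouse ages, ideally six to eight weeks, and oestrogen supplementation if your line depends on it.

Keep palpating this cohort to week 16 or so if your protocol allows, because fewer initiating cells also means longer latency. At the endpoint, take the negative pads for whole mounts or histology to look for small lesions.

Before repeating, test for mycoplasma. Then compare freshly sorted and expanded cells at 1,000 and 10,000 per pad, using one operator and Matrigel lot. If only the fresh cells take well, expansion is the problem. If both fail, revisit the injection and thaw an earlier, authenticated stock. If you simply need tumours, use 100,000 cells or more.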